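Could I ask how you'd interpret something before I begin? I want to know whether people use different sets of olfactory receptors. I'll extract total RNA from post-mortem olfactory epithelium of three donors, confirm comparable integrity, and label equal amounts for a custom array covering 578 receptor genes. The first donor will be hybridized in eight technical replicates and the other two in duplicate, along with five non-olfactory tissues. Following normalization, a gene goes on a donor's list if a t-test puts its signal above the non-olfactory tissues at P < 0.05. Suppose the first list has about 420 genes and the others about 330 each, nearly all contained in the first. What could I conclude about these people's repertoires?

I first ask what these lists would look like if all three people expressed exactly the same receptors. Getting onto a list depends on both signal and measurement precision. Eight hybridizations halve the standard error of a donor's mean compared with two, and give the test more degrees of freedom. Uncertainty in the reference tissues reduces that advantage, but it remains substantial. Each receptor is expressed in only a small fraction of neurons, so many signals will sit near background, where extra precision matters most.

Could that account for 90 genes? It would take detection rising from about 57 to 73 percent of the array, which is quite plausible. The nesting points the same way: identical repertoires measured with unequal power give shorter lists contained within the longest. Distinct repertoires would more naturally give each donor some exclusive genes.

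I also wonder about the cutoff, since borderline genes will flip between lists. However, changing it would leave the first donor's advantage intact. A greater share of sensory neurons in that specimen could produce nesting too, even with comparable RNA integrity.

I could therefore conclude that these people share roughly 300 or more detectably expressed receptors, but not that their repertoires differ or that the first is larger. The gap most likely reflects unequal replication. I would use equal replication, or reanalyse the first donor using every pair of its eight arrays, expecting its list to shrink towards 330. I would then test donor differences directly, gene by gene, accounting for neuronal markers such as OMP, and confirm candidates by quantitative RT-PCR.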